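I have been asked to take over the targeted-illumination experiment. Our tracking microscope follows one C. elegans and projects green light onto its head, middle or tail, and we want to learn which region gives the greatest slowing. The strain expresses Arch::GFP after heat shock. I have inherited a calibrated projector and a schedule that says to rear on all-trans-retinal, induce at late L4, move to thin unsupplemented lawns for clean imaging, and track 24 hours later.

Before comparing regions, I need working Arch, so I should check when protein and retinal coincide. On this schedule they barely do. Free retinal probably runs short some 6 hours after transfer, and Arch takes around 12 to become fully effective. I could get no slowing anywhere and wrongly blame my targeting. Bright GFP would not warn me, since it needs no retinal.

I will move the transfer to the end. After 30 minutes at 37°C, the worms will spend 24 hours in the dark at 20°C on bacteria with 500 µM retinal. Then they can go onto thin lawns, because the bound cofactor should last at least another day. For animals induced yesterday under the old schedule, I will allow 3 hours of refeeding.

I will first illuminate whole animals at 550 nm and 11–16 mW/mm², comparing mine with continuously fed and never-fed controls. The timing evidence is slim and concerns outright paralysis, so I want to see my worms match the fed controls before I interpret subtle regional slowing.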